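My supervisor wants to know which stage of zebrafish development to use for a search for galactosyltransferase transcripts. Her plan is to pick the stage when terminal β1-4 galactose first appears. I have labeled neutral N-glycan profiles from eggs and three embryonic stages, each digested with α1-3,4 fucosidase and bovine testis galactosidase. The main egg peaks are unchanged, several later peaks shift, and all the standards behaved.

Before naming a stage, I need to know whether the eggs really start at zero. Their antennae can carry a second galactose, linked β1-4 to the Lewis x galactose. The bovine enzyme leaves it in place, and it stops the fucosidase as well. What looks like the arrival of galactose might only be the arrival of digestible galactose, which would send us after the wrong stage. Our standards have no such cap, so they cannot reassure me.

I'll run LC-MS on the unchanged peaks at every stage and flag hexoses beyond three core mannoses and one galactose per antenna. Extra mannose could fool that count, so I'll look for Hex2HexNAc1dHex1 antenna fragments by MS/MS.

For linkage, I'll test a β1-4-specific galactosidase on a known capped glycan. If it works, I'll apply it, then fucosidase, then galactosidase again, expecting losses of 162, 146 and 162 Da per capped antenna. Otherwise I need authentic standards or methylation analysis and NMR. The shifting peaks also need a linkage-specific digest, because the bovine enzyme accepts β1-3.

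Until then, the eggs are "resistant, unresolved," and I won't name an onset.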